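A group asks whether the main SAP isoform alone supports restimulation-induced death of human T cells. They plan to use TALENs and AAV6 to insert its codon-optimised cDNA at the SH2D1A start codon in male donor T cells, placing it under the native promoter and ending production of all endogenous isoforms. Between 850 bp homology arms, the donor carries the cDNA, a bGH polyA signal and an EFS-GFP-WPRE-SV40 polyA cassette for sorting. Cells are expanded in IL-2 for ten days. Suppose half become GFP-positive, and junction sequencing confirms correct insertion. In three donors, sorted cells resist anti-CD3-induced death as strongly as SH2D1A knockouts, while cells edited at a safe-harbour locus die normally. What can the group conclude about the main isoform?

The edited cells behave like knockouts in all three donors, so the loss of death looks reproducible. Attributing it to missing isoforms, though, requires that these cells make a normal amount of the main one.

Several explanations are unlikely. The safe-harbour cells die normally, which argues against editing or ten days in IL-2 causing resistance, assuming they were handled alike. The donors are male, so there is no second allele to complicate matters. Sorting should remove most unedited cells, and any remaining would increase death. Correct junctions also make misplaced insertion a poor explanation.

However, the knock-in changes much more than isoform choice. The native promoter now drives a recoded transcript that lacks its usual introns and 3′ untranslated region, ends at a foreign polyadenylation signal, and sits beside another active promoter. Losing splicing can reduce expression, recoding can alter RNA handling, and the neighbouring cassette can interfere with transcription. Insertion at the start codon therefore does not guarantee native protein output. The safe-harbour control retains an intact SH2D1A gene and tests none of this.

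GFP offers no reassurance here because it has its own EFS promoter. A cell could be bright green, have perfect junctions and make almost no SAP. Since the insertion also ends endogenous production, that cell would effectively be a knockout, which is exactly the phenotype observed. A requirement for a minor isoform could produce the same result, but it asks us to believe that normal amounts of the main protein provide no detectable rescue.

My reading is that the group cannot yet conclude that the main isoform is insufficient, and that poor expression from the knock-in is the likelier explanation. I would make one check, a quantitative SAP immunoblot of sorted cells at the time of restimulation, alongside the safe-harbour and knockout cells. I am confident the present result is inconclusive, and moderately confident that SAP will prove low.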